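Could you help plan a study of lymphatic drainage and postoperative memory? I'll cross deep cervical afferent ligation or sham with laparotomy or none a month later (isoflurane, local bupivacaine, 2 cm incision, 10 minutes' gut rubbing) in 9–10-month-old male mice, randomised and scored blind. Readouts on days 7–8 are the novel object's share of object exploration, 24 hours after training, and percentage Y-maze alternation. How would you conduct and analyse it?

The question is whether ligation makes surgery more harmful to memory, so the key comparison is the interaction. Could sore, sluggish mice merely look forgetful? They would have to explore too little to learn or give usable scores. Activity normally recovers within a few days of this laparotomy, the neck operation will be five weeks old, and both readouts are proportions, so mobility is unlikely to distort your result.

Go ahead with roughly 12–15 mice per group for a large interaction, or more for a modest one, keeping analgesia consistent and balancing groups across cages and operating days. On day 7, run an eight-minute Y-maze, followed by object training in a familiar arena. Test on day 8, counterbalancing objects and sides, with the usual preset minimums for exploration and arm entries.

Make novel object share the primary outcome, and analyse each readout by two-way ANOVA. Report the laparotomy effect in ligated mice minus that in shams, with its 95% confidence interval. A clearly negative difference means that ligation worsens postoperative memory impairment.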